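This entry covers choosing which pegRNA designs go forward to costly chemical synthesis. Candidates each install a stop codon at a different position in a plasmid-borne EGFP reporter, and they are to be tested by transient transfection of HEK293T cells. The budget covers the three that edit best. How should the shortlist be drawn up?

1. Rank by amplicon sequencing. Obtain more than 50,000 reads per amplicon, and divide reads with the intended edit and no indels by all mapped reads. Ranking by EGFP could reward loss unrelated to the edit, since a targeted nickase without reverse transcriptase gives modestly less protein than a non-targeted editor.

2. Pair every candidate with both editor and nickase, because one guide's background cannot be assumed for another. Include both enzymes with a non-targeting pegRNA in the same GFP-free backbone.

3. Match DNA amounts and harvest at 48 hours, so that groups are comparable. Do not substitute RT-qPCR, as mRNA stays similar despite the background.

4. Inspect the nickase wells. A guide-dependent drop shows targeting background. Equal drops below the non-targeted editor show a plasmid-swap effect. No drop means none is detectable.

5. Do not rank on background-subtracted EGFP. It may still disagree with sequencing, which also counts plasmids that were never expressed or edited.

6. Order the three designs with the highest sequenced efficiency.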